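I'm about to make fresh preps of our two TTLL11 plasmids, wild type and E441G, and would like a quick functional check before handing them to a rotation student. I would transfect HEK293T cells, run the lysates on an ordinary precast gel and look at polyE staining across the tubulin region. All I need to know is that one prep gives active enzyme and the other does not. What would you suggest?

Your ordinary blot will do the job. Finer separation is needed when microtubule-binding mutants such as I594W or R601E are assessed for activity on tubulin. They retain an unidentified polyE band between α and β, which can disguise their loss of tubulin glutamylation. You are comparing only wild type with catalytically dead E441G, which stays at background. Any clear gain over that background shows active enzyme, whichever protein carries it.

Transfect one well with each prep and a third with empty vector, using equal amounts of DNA. Harvest them together and load equal protein on your precast gel. Probe for polyE, a loading control and TTLL11 or its tag, so that you know a quiet E441G lane really contains the enzyme.

At an unsaturated exposure, put the same box around the tubulin region in all three lanes and correct for loading. If both proteins are expressed, wild type is clearly above empty vector and E441G is level with empty vector, hand the plasmids over.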